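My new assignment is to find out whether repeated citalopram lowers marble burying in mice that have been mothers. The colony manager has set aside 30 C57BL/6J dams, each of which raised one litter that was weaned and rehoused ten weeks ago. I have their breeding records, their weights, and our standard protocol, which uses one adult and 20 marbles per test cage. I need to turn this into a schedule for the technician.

Most people would start with the standard adult protocol and compare drug with vehicle. Does anything about these dams argue against that?

It would if they were nursing and their pups came into the test with them. Burying then drops to about one marble, in a home cage or a new one, leaving no room for a drug to lower it. I would have to move the litter out of earshot and take both baseline and dose from lactating animals.

But weaning was ten weeks ago. Lactation is over and there are no pups in the cages, so the standard protocol is the right choice.

I will randomize the females to citalopram or vehicle and balance the testing order. Each will acclimate for 30 minutes on 5 cm of sawdust, then have 20 minutes with the marbles. The technician will count those at least two-thirds covered without knowing the treatment. I will compare the group means, give a confidence interval, and include our routine activity and rotarod checks for sedation.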